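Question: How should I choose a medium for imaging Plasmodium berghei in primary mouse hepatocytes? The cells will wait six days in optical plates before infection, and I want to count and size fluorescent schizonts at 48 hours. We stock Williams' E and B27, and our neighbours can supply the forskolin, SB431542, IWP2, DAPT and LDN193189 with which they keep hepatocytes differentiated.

Best answer: You are being offered a multi-drug recipe tuned for one partner in a two-organism culture. Nothing in that tuning protects the other partner, and drugs that assist it separately may fail to do so together.

The partner left out here is the parasite. In human hepatocytes, those five compounds support P. falciparum schizonts poorly, though three are beneficial alone. That is unexplained and may not carry over to mice, but you risk having few, undersized parasites to image in excellent-looking cells.

Select each additive on parasite results, without trusting liver markers or assuming that benefits will stack. Begin with serum-free Williams' E plus B27, and give separate wells IWP2 (0.5 µM), SB431542 (10 µM) or DAPT (5 µM), treating these human-cell doses as starting points. Feed daily, share one cell preparation and sporozoite batch, and score number and area separately. Combine additives only if the combination outdoes both plain base and its best member.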